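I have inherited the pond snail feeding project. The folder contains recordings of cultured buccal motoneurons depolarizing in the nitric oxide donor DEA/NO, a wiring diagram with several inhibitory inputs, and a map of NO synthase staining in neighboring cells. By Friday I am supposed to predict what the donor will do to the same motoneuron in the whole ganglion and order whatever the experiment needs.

Ordinarily I would start with the culture response and subtract something for inhibition, but that assumes isolation removed only synapses. It also removed the neighbors' NO. If they release enough continuously, the response is already saturated, so my prediction is a small shift or none.

To test that, I need to turn off their supply. I will order L-NAME and 7-nitroindazole and soak ganglia in 1 mM and 100 µM respectively, together, for one to two hours. Others will wait equally long in vehicle. Both get the culture dose of DEA/NO, which releases NO without the enzyme.

I will read the potential between spikes at 30 seconds and 3 minutes, subtract the starting value, and compare groups. If inhibition brings the depolarization back, saturation is supported. Otherwise I must consider incomplete block, penetration, opposing inputs and culture artifacts.

Cadmium would be a poor shortcut, since it can abolish the direct response too. The precedent is only one cell type, so I will also order an NO scavenger and check that it, like the inhibitors, lowers the baseline.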